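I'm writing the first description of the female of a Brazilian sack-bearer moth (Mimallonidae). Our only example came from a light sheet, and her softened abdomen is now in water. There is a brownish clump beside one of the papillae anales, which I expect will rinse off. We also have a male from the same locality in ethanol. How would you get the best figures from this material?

Loose setae, apparently left by the male, can sit in pouches exactly where you see that clump, and simply extending the abdomen can force most of them out. Please don't rinse it. Your most valuable figures are the ones you can take now, with the terminalia retracted and undisturbed.

Using other instruments, first check the male's valve bases and ethanol for shed setae and photograph them. Then shoot submerged, focus-stacked views of her from above and below, good enough to print. Record the clump's extent and which side of her body it occupies.

Now coax the segments out with a brush, transferring anything released to vials marked by side, and retake those views. Only afterward should you clean and lightly stain, leaving sacs on the apophyses intact. Keep everything in glycerol.

Compare any recovered setae with each sex's for length, thickness and shape, search for sockets, and inspect the opposite side for an empty pouch. Resemblance to his would suggest transfer but would not reveal a function. This kind of loss is barely documented, so compare your own images and publish both states if anything moved.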